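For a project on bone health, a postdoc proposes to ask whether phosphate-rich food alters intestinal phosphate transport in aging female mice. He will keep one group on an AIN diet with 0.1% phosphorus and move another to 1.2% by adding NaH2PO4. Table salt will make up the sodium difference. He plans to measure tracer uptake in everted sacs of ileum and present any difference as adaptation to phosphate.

The proposed groups cannot support that interpretation. The supplemented mice will eat extra acid as well as extra phosphate, and table salt matches neither. In rats, food made with dihydrogen salts can unexpectedly increase uptake, while jejunal vesicles show no increase when all the diets are held at pH 7.2. The added acid will be present in mouse food just the same, although the ileum of a female mouse may respond differently. Even the rat findings are mixed across laboratories, which makes a local comparison necessary.

He should begin by measuring the pH of both foods, slurried in water under identical conditions. If they differ, he needs a second 1.2% diet, containing 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, checked against the control in the same way. Its sodium and roughly 2% potassium must enter the formulation. Small groups should then eat the three diets over the same days, with sacs prepared at the same hour.

I would approve the study with that arm added, and accept an increase as phosphate adaptation only if it survives pH matching.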